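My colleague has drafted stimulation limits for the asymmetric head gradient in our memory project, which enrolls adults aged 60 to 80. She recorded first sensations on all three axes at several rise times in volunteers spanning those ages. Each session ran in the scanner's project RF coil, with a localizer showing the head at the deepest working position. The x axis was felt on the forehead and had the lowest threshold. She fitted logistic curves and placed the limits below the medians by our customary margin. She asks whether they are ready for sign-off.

Yes, these can go through the normal approval process.

A left-right axis that stimulates the face deserves suspicion when its threshold has been carried over from a bench setup with unverified head position, or from volunteers older than the people to be scanned. Both footward placement and greater age raise that threshold particularly strongly. It can then prove much lower in use, even though the other axes and the simulations look reassuring.

Here, x was measured under the conditions of use. The volunteers were of the project's ages, and images confirmed that they lay at full working depth in the actual RF coil. There is no transfer from bench to scanner to correct for. An extra reduction on x would sacrifice performance without a reason, and a new round of young volunteers would describe people this project does not enroll.

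Keep her fits and margin, and enter the limit for each axis as drafted. Record the age range and head position alongside them, and log participants' sensations as usual.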